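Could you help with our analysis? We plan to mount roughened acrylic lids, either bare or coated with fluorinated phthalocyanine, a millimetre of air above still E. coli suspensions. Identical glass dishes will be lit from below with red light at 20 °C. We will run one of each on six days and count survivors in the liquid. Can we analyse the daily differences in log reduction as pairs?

Yes. An uncoated comparator does invite a question, because a control with its own activity can mask a treatment. In flies, an inactivated blocker of synaptic release can itself alter neuronal branching, possibly through residual activity.

Submerged rough acrylic removes bacteria, probably by adhesion, and a fluorinated coating can nearly stop that loss. Subtracting the bare result then understates killing. But this requires cells to touch the plastic, and yours sit below an air gap. Both groups contact the same glass.

Subtract each day's bare-lid log reduction from its coated-lid partner, and report the mean of the six differences with its confidence interval.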